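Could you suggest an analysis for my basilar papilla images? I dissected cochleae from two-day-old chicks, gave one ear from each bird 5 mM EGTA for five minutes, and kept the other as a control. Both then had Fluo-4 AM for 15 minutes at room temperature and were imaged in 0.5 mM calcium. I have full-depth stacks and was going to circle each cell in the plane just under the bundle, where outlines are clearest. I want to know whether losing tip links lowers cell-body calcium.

Put your boxes in the lower half of each soma. The plane you chose crosses a zone where organelles apparently trap Fluo-4, even with your gentle loading. Those puncta stay bright without transduction, so your circles could show no effect despite a large cytosolic decrease.

Confirm that the somata are unsaturated, then reslice along the cells' long axes. Trapping is inferred rather than proven, so plot bundle-to-base profiles from both ears to see where your own persistent puncta end. Each box should run from the soma's midpoint to just inside its basal pole. If puncta intrude, lower the top edge by one rule for both ears.

Omit very bright, extruding cells and any with splayed bundles, but keep cells whose bundles are merely dim. Divide each box's mean intensity by the mean for that bird's control ear, and score bundles separately.

You should see basal fluorescence fall by about half, with considerable scatter between cells. For an independent check, 100 µM tubocurarine should give a similar or somewhat larger decrease.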